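The marble-burying test is meant to detect drugs that reduce anxiety-like behaviour in mice. Its design assumes plenty of burying in untreated animals, as is usual in nonlactating ones. Mothers kept with their litters bury next to nothing, so even an effective drug appears inert.

The depth at which slow brain waves change polarity is used to locate electrodes in rat cortex. In anaesthetised two-week-old animals, immature middle-layer currents leave a deep source dominant, and the change occurs well below its adult position. An adult map therefore assigns the wrong layer.

In each case, an indicator is interpreted through values from a population in which it is governed differently.

**Worked case**

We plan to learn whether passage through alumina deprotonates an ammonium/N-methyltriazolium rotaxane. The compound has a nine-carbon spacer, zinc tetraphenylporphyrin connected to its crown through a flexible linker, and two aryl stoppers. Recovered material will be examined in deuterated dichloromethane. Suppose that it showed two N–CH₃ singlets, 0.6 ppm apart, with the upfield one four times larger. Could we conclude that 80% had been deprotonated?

The areas give a ratio, but the labels would come from another family of compounds. Imported labels hold only if the same influences control the signal. Shuttles with bare crowns are the reference population, methyl position is the indicator, and the porphyrin, like the litter or the immature circuitry, changes what that indicator means. Calling the upfield peak deprotonated would greatly exaggerate the alumina's effect.

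The animal cases involve a lowered baseline and a displaced landmark, but here the order itself is reversed, so no rescaling will help. With a flexibly linked porphyrin, the deprotonated form's methyl lies about 0.6 ppm downfield. The dication probably folds so that the porphyrin shields the unoccupied triazolium, a contact that shuttling disrupts. The supposed spectrum thus points to 20% deprotonation. Confirm that the minor species has its triazolium C–H about 1.5 ppm downfield of the major one's, then add base, which should make the smaller methyl singlet grow.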